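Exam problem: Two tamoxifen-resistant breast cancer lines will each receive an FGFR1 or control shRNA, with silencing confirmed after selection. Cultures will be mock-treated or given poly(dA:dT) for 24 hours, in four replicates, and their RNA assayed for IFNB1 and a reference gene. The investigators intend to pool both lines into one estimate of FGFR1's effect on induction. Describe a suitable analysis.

Answer: Pooling presumes that an intervention has comparable strength in every group when the outcome develops. A later treatment can weaken it, and unequally. Averaging groups in which it persists with groups in which it has lapsed then dilutes the effect. If one line here regains FGFR1, the pooled estimate may understate how strongly the gene restrains IFNB1.

Poly(dA:dT) can restore the silenced mRNA within 24 hours, partly in one line and completely in another, without changing it in control-shRNA cells. Since the cause is unknown, each line must be examined directly.

Assay FGFR1 in every harvested sample. Take ΔCq as target Cq minus reference Cq, and calculate the remaining fraction, R = 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and stimulated cells. Within each line, test the shRNA-by-stimulus interaction on ΔCq for both genes, and plot all groups against mock-treated controls. Where stimulated R nears 1, do not pool. Report any null in that line as inconclusive, and retest it by knockout or acute inhibition.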